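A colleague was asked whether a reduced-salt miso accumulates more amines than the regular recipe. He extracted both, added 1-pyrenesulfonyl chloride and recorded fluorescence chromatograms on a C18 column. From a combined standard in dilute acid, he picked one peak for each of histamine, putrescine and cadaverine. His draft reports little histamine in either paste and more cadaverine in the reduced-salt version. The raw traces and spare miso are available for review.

The main weakness is the single histamine peak. With this label, histamine can appear as three widely spaced peaks with the same doubly labelled mass, although the linear amines appear once each. Two come early and resemble impurities. The third follows cadaverine so closely that some of his extra cadaverine could be histamine. He should repeat the analysis, giving most care to steps 2 to 4.

1. Label for 15 minutes at 60 °C and about pH 9.6 with a few hundredfold reagent excess, then quench with proline. Signal drops at pH 10 and above. Excite at 350 nm and detect near 486 nm, where products bearing several pyrenes give excimer emission. Histamine does so too, though severalfold more weakly than putrescine.

2. Inject each amine separately and inspect the complete gradient against a reagent blank. Accept peaks that increase with concentration and show excimer emission. Where mass spectrometry is available, expect protonated, doubly labelled histamine near m/z 640, or 264 lower if a label is missing. The three-peak pattern rests on little evidence, so these runs must establish his own counts and retention times.

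3. Alter the gradient until cadaverine and the adjacent histamine peak reach a resolution of at least 1.5.

4. Add together all verified histamine areas, treating standards and miso identically. This recovers the discarded signal and protects against shifts in the peaks' proportions.

5. Compare the calibration slope in each spiked paste with that of pure standards, since a food matrix can make results severalfold low. If they differ, spike portions before extraction, plot area against added concentration, and divide intercept by slope. An internal standard such as 1,7-diaminoheptane cannot be relied on to correct this.

6. Measure recovery with independent spikes, because histamine can still read low after calibration in matrix.

Only then should he compare the recipes.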